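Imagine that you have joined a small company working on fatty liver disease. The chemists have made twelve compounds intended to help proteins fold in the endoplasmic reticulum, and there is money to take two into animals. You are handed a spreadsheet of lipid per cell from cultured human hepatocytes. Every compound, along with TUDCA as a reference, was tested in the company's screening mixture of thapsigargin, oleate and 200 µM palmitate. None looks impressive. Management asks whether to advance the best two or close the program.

You cannot make either decision yet, because this assay may be unable to recognize a working chaperone. Screening mixtures are built for a big signal, and enough palmitate can erase a rescue that is plain at lower doses. Part of the reason is arithmetic. If feeding fat produces over half the lipid, cancelling thapsigargin's whole contribution removes less than half. In practice, you may see nothing.

So ask for new plates at 0, 50, 100 and 200 µM palmitate, with oleate fixed at 25 µM. At each load, run wells with and without thapsigargin, each with and without 500 µM TUDCA pretreatment. Subtract the fat-only reading from the stressed reading. That gap is what the stressor adds, and the drop with TUDCA, divided by that gap, is your rescue.

Choose the lightest load with a clear gap, since the cutoff may differ between cell lines. Confirm that TUDCA lowers lipid and early stress markers there without cell loss. Now rank your twelve compounds under those conditions, and take that ranking to management.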